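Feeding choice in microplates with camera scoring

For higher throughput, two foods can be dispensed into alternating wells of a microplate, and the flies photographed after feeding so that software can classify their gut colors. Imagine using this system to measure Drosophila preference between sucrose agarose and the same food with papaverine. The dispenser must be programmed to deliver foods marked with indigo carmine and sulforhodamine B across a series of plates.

Software, like a human scorer, can miss a meal whose color has gone. In ordinary plate assays, papaverine food appears to diminish the visibility of indigo carmine over time, so reversing the dyes between microplates could hide papaverine feeding from the camera too. Program one assignment for all test plates, with 0.5 mg/mL sulforhodamine B in papaverine wells and 0.25 mg/mL indigo carmine in plain wells. Dye preference is then no longer balanced out. To estimate it, include sucrose-only microplates with alternating red and blue wells in the run.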